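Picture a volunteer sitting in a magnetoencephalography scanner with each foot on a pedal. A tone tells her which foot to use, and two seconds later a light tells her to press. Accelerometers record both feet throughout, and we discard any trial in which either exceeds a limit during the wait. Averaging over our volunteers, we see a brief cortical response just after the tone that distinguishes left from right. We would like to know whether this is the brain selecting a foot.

Ask the feet first. Our limit caps movement size, but smaller twitches can still follow the instruction, and their commands and sensory feedback can resemble selection. For each volunteer, take the accepted trials, reference the accelerometers to before the tone, and predict the instructed foot from cue and delay motion using cross-validated linear discriminant analysis. Compare accuracy with shuffled labels. Where motion predicts the foot, call the response possibly movement-related. Then see whether it appears in volunteers whose motion is uninformative, and rest your claim on them. Even there, excluding isometric tensing takes electromyography.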